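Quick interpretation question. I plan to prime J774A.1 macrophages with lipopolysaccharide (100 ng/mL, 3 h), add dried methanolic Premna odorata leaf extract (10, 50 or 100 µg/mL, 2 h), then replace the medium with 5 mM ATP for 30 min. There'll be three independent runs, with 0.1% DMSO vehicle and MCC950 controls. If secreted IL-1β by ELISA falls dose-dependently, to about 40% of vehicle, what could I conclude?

This assay works most cleanly with defined compounds that leave cells healthy and the ELISA undisturbed, and a crude leaf extract guarantees neither. Tannins and pigments can interfere with immunoassays, but you replace the medium before collecting IL-1β, so carryover should be far too small to explain a 60% fall.

Cell damage is the other candidate. To explain the result alone, it would have to kill, detach or disable over half the cells within about two hours. That is possible with a strongly membrane-active extract, but unlikely for a typical leaf extract at 100 µg/mL or below, especially if the decline starts at lower doses. Inspect the monolayer and measure LDH in the medium removed before ATP, with an extract-only blank, since ATP itself causes lysis.

You could reasonably conclude that extract pretreatment dose-dependently reduces ATP-triggered IL-1β release from primed macrophages, by about 60%. Provided MCC950 suppresses release, that is consistent with dampened NLRP3 pathway activity. Adding the extract after priming favours an effect on activation, but doesn't distinguish NLRP3 itself from P2X7, caspase-1 or reduced pro-IL-1β. A pro-IL-1β and cleaved caspase-1 blot, plus nigericin as a second trigger, would narrow that down.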